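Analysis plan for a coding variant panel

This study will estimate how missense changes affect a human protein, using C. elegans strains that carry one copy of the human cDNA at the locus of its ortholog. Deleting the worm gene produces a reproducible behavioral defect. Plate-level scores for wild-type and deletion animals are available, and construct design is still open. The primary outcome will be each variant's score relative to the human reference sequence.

Most investigators would first keep both native flanks and read failed rescue as lack of conservation. However, a correct, transcribed insert can mimic a null even when its protein could substitute. We will instead start with native promoter, GFP::T2A, human cDNA, unc-54 3′ UTR and a retained downstream selection cassette, provided native UTR regulation is dispensable. This arrangement is supported only for PTEN at daf-18, so variant analysis will wait until our reference outperforms a matched null well beyond plate variation. Failure will prompt tissue-directed array overexpression, with rescue there favoring a revised expression design.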